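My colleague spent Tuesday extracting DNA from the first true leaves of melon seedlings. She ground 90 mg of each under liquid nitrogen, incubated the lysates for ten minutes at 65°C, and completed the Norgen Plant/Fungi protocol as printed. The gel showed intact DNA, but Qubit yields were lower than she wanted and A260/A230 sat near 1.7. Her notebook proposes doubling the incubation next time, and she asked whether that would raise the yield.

Her handling looks sound, but she should try removing the heat before extending it. Her proposal assumes that DNA release is limiting. In this CTAB kit, heating can itself reduce recovery from young eudicot crop leaves. The suspected, unproven reason is that it dissolves polysaccharides that obstruct binding to silica.

She should vortex the powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A, then leave it at about 25°C for ten minutes, inverting twice. A cold bench could precipitate the CTAB. Next she should mix in 100 µL Binding Buffer I, ice for five minutes, filter for two minutes at 20,000 × g, and finish normally. For melon, she can expect roughly 50% more DNA and probably a better A260/A230.

Because support for this change is narrow, she should confirm it on about ten spare powders, each divided equally between the temperatures. She should not make it a lab-wide rule, as Arabidopsis appears to gain nothing, and grasses and SDS-based kits should still start with heat.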